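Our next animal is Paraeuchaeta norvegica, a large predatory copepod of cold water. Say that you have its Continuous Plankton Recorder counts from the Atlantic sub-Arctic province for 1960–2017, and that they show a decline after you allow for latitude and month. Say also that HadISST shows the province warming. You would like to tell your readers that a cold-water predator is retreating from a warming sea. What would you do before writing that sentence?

Ask whether the sampled water warmed. In this province, recorder locations depart from the regional temperature trend, and can cool while the province warms, even after your adjustments.

Take HadISST for your sampled cell-months, and then for the full provincial grid. Fit each with a month effect, a linear latitude term, a linear year term and Normal error. Compare the year slopes and their 95% intervals. Expect them to differ, and when they do, take the cautious first step: give both slopes and write that the copepod declined in the samples, leaving out the province-wide retreat.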